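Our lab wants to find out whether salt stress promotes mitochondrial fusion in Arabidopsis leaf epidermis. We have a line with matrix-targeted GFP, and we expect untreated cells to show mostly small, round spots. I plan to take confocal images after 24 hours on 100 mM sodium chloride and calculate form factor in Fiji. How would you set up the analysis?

Most people would average form factor for each seedling and take an increase as fusion. With round spots as your baseline, that falls short. The score, perimeter²/(4π × area), is 1 for a circle and grows with buds and unresolved groups as well as with length. A spot bearing a bud one quarter its diameter scores about 1.5, the same as a rod with a three-to-one shape.

This concern is familiar from human GM-CSF macrophages. The geometry applies to your spots too, but how macrophages respond to stress doesn't predict how leaves will, so treat a misleading rise as a risk to check.

1. Image salt-treated and untreated seedlings in one session, with matching settings. Fiji's circularity is the reciprocal of form factor, so invert it for each object.
2. Look at the untreated values. If they are near 1, take any increase to mean only a loss of circularity.
3. Compare length and area between the groups in those same images.
4. Shuffle and code the files, then inspect the raw shapes behind the high scores. Look for extended smooth tubules, small budded or dumbbell bodies, and clumps.
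5. Repeat the segmentation at several thresholds. Splitting suggests that neighbors were optically merged, although it can also happen at thin bud necks.
6. If you remain unsure, try time-lapse imaging or electron microscopy at the same 24-hour point. In sections, measure each profile's widest span, its maximum Feret diameter, and compare both averages and distributions. Reduced values are compatible with fragmentation, as well as with thinner tubules or loss of the largest mitochondria.

Conclude in favor of elongation if salt produces longer, smooth tubules, and in favor of fission if it produces small budded bodies among smaller fragments. Otherwise, report a rise as less circular mitochondria.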